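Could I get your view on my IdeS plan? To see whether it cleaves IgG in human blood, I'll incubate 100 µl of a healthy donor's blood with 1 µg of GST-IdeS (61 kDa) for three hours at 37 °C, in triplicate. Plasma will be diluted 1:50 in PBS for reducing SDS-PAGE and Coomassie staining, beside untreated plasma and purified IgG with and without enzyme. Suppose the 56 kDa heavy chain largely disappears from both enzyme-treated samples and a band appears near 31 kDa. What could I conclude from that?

Let's see, IdeS cuts just below the hinge, so on a reducing gel the heavy chain should give way to a fragment near 31 kDa, as your purified IgG confirms. The enzyme itself is only about a nanogram or two per lane, far too little to make that band. Could this donor have neutralizing antibodies from past streptococcal infections? Many people do have anti-IdeS antibodies, but neutralization would leave the heavy chain intact, and yours largely disappears. Whatever this donor carries wasn't enough to stop it, though the dose needed may vary between people. So you can conclude that GST-IdeS, at about 10 µg/ml, cleaves most of the IgG in this donor's whole blood within three hours.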